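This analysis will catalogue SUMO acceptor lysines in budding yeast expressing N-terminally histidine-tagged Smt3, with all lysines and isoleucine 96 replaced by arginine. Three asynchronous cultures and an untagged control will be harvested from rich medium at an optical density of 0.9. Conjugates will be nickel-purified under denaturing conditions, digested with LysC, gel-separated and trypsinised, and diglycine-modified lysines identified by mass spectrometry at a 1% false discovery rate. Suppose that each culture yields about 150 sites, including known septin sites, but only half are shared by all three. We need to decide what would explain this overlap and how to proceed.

Site identification here depends on the mass spectrometer selecting a single, often scarce, modified peptide for fragmentation. In data-dependent acquisition, peptides near the detection limit are selected in some runs and missed in others. As a rough guide, a 70% chance of detecting each site per run would leave about half of any one list present in both of the others. The overlap is therefore ordinary for this method.

Other explanations are less likely. A 1% false discovery rate implies only a few wrong identifications per list, far short of the roughly 75 sites not shared by all three. Asynchronous cultures harvested at the same density should have similar cell-cycle distributions, and recovery of known septin sites indicates that the enrichment works.

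We will read the overlap as incomplete sampling. Repeat injections of one digest should show similar dropout, and sites found only once should tend to have weaker signals. We will also align the runs by mass and retention time to find peptides that were present but never sequenced.

We will then proceed with the catalogue, controlling the false discovery rate across the combined data, requiring confident localisation and excluding sites found in the untagged control. Sites seen in at least two cultures will form the main list, with the roughly 75 seen in all three marked as its core. Single detections will be listed as provisional.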